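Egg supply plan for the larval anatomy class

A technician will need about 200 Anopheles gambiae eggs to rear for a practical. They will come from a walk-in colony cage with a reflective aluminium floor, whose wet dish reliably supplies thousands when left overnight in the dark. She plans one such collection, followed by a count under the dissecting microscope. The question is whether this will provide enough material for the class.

The eggs in a morning dish are whatever portion of the night's laying the females placed there. In large cages with reflective aluminium floors, An. gambiae often deposit eggs on the floor when the dish is unlit. That matters when the harvest is too small or when the count must represent total production. In those cases it is worth examining the floor and, if eggs are present, testing whether a dim light on the dish helps.

Here the dish supplies thousands and the class requires about 200. No estimate of colony output will be made, so eggs left on the floor would affect neither the supply nor any conclusion. Floor counts and a lighting comparison would add work without changing the decision.

The only quantity to be recorded is the number of eggs transferred for rearing. The technician will put the dish in as usual, leave the room dark, and count about 200 eggs into a larval tray the next morning.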